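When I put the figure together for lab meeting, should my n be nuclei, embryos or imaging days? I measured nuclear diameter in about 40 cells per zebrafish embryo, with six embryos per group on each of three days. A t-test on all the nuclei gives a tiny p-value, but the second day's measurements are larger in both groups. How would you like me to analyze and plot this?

Use embryos as your n, which gives 18 per group, and include day as a blocking factor. Nuclei from the same embryo aren't independent, so a t-test treating roughly 720 per group as separate replicates will give a misleadingly small p-value.

Average the nuclei within each embryo, then fit those 36 means with group and day as factors. In R, that is lm(diameter ~ group + day, data = embryos). Report the group difference in micrometers with its 95% confidence interval. A mixed model on individual nuclei, with a random effect for embryo, should give nearly the same answer and is mainly useful if cell counts vary a lot.

The larger values on day two are manageable because both groups were measured each day, so the model removes the shared shift. Keep that day in, but check the pixel calibration and embryo stage, since nuclear size changes during development. If the shift looks proportional, analyze log diameters and report a percentage difference. Also check that the group difference is similar on all three days.

The exception is if treatment was applied to one dish per group each day, or each group came from a different clutch. Then the dish or clutch is the replicate, and I'd use a paired t-test on the three pairs of daily means. That has little power, so add days if the result is borderline.

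For the figure, make a SuperPlot, with each embryo as a dot colored by day and larger symbols for the daily means. Join each day's two means with a line, so everyone can see whether the effect repeats despite the shift. Individual nuclei can go behind in pale gray. The legend could read, "n = 18 embryos per group from three independent experiments, about 40 nuclei per embryo," followed by the test you used.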